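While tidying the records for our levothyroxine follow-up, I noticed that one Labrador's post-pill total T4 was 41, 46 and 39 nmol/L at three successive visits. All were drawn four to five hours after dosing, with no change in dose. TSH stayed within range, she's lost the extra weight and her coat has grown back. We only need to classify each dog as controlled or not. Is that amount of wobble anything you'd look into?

No, I'd classify her as controlled. Those results sit within about 10% of their mean of 42 nmol/L, which is ordinary variation from day-to-day absorption and the assay itself. All three are appropriate for a sample taken near peak, and her weight loss, coat regrowth and normal TSH agree.

Keep the same dose and recheck every six to twelve months, with the same sampling time and the same routine around meals, since food reduces absorption. I'd only look again sooner if her signs returned, TSH rose above range, peak T4 fell below your laboratory's target, or she developed signs of excess such as panting, restlessness or continued weight loss.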